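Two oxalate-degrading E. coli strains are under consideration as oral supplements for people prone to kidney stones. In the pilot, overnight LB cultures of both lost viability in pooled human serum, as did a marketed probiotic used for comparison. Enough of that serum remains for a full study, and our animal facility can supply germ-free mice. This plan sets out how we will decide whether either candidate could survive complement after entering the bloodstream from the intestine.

The primary analysis will compare each strain after growth in LB and in M9 salts with 0.4% glucose, 2 mM MgSO₄ and 0.1 mM CaCl₂. The pilot is insufficient because bacteria killed after rich broth can replicate in serum after minimal medium. The marketed comparator may also switch, so controls will be verified in both media.

Washed starters will be diluted 1:100 and grown at 37°C for 16–24 hours to matching growth phase. Cells will be washed twice, adjusted to about 10⁶ CFU/mL in PBS with calcium and magnesium, and promptly mixed 1:9 with normal or heat-inactivated serum. The endpoint is uncapped F = CFU(t)/CFU(0) at one and three hours, repeated on separate days. The condition with the highest survival will determine the verdict, and F above one will flag a hazard without proving disease.

Minimal-medium cells seem to resemble gut-derived cells, but support is limited. We will therefore also assay washed, uncultured fecal bacteria from mice colonized with a single candidate for five days, prioritizing any strain whose media disagree.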